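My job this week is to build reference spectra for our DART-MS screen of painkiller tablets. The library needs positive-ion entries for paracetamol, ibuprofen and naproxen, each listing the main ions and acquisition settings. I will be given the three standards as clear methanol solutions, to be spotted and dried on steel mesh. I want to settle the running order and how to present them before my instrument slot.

These will be dissolved standards dried on mesh, even though the library is meant for tablets. That settles how I present them. An actual tablet exposed bare can crack in the hot gas and leave substantial carryover, and loose powder also contaminates the interface. Either would go inside a clamped filter-paper cone. A thin deposit from a clear solution has no tablet body to crack or loose grains to scatter, so I need no cone and can follow our normal mesh routine.

First I'll calibrate the mass spectrometer in positive mode and load our usual method for standards on mesh. I'll write down the gas temperature, helium flow, grid voltage, gap and exposure time, because a reference spectrum is most useful with its conditions attached.

Next I'll label clean meshes, keeping one per compound so the solutions cannot run together. I'll pipette our usual volume onto three separate positions on each, changing tips between compounds, and spot plain methanol on another mesh for blanks. All the spots must dry fully before I mount them.

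At the instrument I'll put the mesh uncovered in its holder and line up the spots with the gas stream. The solvent blank goes first, to show me the background. Then I'll run the three paracetamol spots, a blank, the ibuprofen spots, a blank, the naproxen spots and a final blank.

For each spot I'll average the scans across its signal and subtract the preceding blank. I'll compare the measured masses with those calculated for the protonated molecule and plausible adducts or fragments, and keep the ions that recur in all three spots.

Finally, I'll save one averaged spectrum per compound to the library, with its ion list and settings, recorded as a standard run on open mesh.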